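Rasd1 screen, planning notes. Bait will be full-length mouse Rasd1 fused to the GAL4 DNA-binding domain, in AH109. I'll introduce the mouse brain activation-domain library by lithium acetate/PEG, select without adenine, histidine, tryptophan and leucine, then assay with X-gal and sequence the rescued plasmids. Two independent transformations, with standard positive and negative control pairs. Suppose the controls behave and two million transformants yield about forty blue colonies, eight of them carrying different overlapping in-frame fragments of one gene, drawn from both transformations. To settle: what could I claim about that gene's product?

Your standard control pairs show that the strain, media and reporters work, but they contain different proteins from your screen, so they cannot cancel effects peculiar to your bait or prey. The first such effect is Rasd1 activating the reporters by itself. If that were substantial, you would see growth across the plates, far beyond forty colonies from two million transformants. Weak leakiness or yeast mutations could account for scattered colonies, but would not keep selecting the same gene.

Library abundance is another difference between this gene and the rest. For chance passengers to supply eight of forty hits, the gene would need to make up something approaching a fifth of the library, which is implausible. Different overlapping fragments, all in frame and recovered from both transformations, also exclude one lucky clone expanding. They strongly suggest that the shared stretch of protein is responsible.

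What those fragments would share, however, is any tendency of that stretch to bind the GAL4 DNA-binding domain, activate the reporters without bait, or stick to many proteins. Repetition does not cancel that error. The different reporter promoters in AH109 reduce promoter-specific artefacts, although all depend on GAL4 sites. This is the main remaining uncertainty, but nothing you describe points towards it, and it is easily checked by retransforming rescued prey with Rasd1, empty bait vector and an unrelated bait.

You could claim that the gene's product is a strong, reproducibly recovered candidate Rasd1 interactor in the yeast two-hybrid system, with the overlap marking the likely binding region. An interaction is the likeliest explanation, and Rasd1-dependent growth on retransformation would let you call it specific in yeast. Direct binding would require purified proteins, and association in brain would require evidence such as endogenous co-immunoprecipitation.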